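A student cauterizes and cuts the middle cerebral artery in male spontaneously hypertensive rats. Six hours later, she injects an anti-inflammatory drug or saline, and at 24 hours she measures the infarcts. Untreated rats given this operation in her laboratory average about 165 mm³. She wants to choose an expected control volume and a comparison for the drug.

**What must she check first?** She must establish whether blood returns through the artery. Hers is cut, so it cannot.

**When would that answer change her prediction?** Reopening at 6 hours in this strain can give about 1.5 times the permanent volume, even when earlier reopening matches it. Laboratories differ on this, so anyone restoring flow late should pilot it.

**How should she proceed?** Her 6-hour injection reopens nothing. She should expect about 165 mm³, confirm that in her saline group, and compare drug with saline as usual.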